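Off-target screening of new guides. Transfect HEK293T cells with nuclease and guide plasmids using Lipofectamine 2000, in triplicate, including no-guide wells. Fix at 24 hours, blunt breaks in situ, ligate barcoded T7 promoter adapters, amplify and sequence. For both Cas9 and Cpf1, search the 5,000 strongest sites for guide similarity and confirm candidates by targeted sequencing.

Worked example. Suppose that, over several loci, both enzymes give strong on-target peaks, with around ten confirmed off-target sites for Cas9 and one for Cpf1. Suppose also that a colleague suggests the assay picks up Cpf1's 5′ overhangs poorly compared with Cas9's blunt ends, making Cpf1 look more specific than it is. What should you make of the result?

Adapters are ligated only after the breaks have been blunted. In that step, a polymerase extends the recessed 3′ end across a 5′ overhang, so the four or five nucleotide overhangs left by Cpf1 are ordinary substrates and become the same ligatable ends that Cas9 leaves.

For the colleague's explanation to work, this fill-in would have to fail often enough to hide roughly nine in ten Cpf1 off-target sites. However, Cpf1 leaves essentially the same ends at intended and unintended sites, so such a failure would also depress its on-target peaks. Those are strong over several loci, which shows that its breaks are being captured well. Searching as deep as 5,000 sites also leaves room for a modestly weakened peak to be picked up.

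The result should be taken at face value. With these guides in HEK293T cells, Cpf1 is more specific than Cas9, with one confirmed off-target site against about ten. Record the confirmed sites for each guide, and favour the Cpf1 guides where specificity is the priority.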